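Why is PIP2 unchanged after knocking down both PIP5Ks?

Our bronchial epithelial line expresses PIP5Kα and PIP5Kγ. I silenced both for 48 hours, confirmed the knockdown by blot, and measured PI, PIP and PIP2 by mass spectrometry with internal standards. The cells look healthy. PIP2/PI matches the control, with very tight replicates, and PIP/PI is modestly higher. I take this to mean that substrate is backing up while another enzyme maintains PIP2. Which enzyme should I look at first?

Look at PI before choosing an enzyme. Combined PIP5Kα/γ knockdown can lower PI in viable cells. The evidence is limited, and the size, cause and generality of the effect are unknown, so test your own line. It matters because:

Fold change in PIP2/PI = fold change in PIP2 per cell / fold change in PI per cell.

If PI and PIP2 both fell by 20%, PIP2/PI would stay flat and unchanged PIP would appear 25% higher, giving your pattern. Tight replicates cannot expose this bias, and internal standards correct only for recovery.

1. Divide PI by its internal standard alone. Compare identically seeded knockdown and control cultures within each experiment, using counts or protein to help separate fewer cells from less PI per cell. Keep the more precise PI ratios only if the confidence interval excludes a shift that would change your conclusion.

2. If PI shifts, report each lipid against its standard and an independent measure of input.

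3. Check that measure's precision, because total protein, loading controls and other phospholipids may all be too noisy. Estimate the coefficient of variation (CV) from controls. Detecting a fractional change d with 80% power takes about 16 × (CV/d)² replicates per group, so a 25% CV and a 20% loss would require 25. If your data cannot resolve the loss, report PIP2 as undetermined.

4. Switch to a pan-PIP5K inhibitor dose series lasting about 30 minutes, and recheck PI, especially near the solubility limit. Titrate in cells, where you may need micromolar doses, a thousand or more times those for purified enzyme. Confirm with a second compound, remembering that related compounds can share off-target effects. Falling PIP2 and rising PIP with stable PI would support a PIP5K contribution.

5. Pursue compensation only once PIP2 abundance is shown to be maintained. Then blot for any remaining isoforms, since depleting one can raise another.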